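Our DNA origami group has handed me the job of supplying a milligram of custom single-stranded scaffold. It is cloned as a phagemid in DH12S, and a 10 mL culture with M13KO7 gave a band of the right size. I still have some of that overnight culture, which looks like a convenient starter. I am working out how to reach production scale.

I must grow uninfected cells to OD600 0.6 at full volume before adding helper. Scaffold yield follows the number of cells infected at that moment, so infecting a thin culture costs several-fold, and expanding my infected leftovers could give nothing. I will use four 200 mL cultures, each receiving three to five pfu per cell, since more adds no benefit. None will be diluted afterward. Because findings vary among labs and my backbone may behave differently, I will first compare small diluted and undiluted cultures by gel.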